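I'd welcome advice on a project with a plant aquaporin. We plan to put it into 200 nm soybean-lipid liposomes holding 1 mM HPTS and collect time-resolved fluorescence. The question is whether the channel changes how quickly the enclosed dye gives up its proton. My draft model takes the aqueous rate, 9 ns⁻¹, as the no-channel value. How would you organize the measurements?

Protonated HPTS decays more slowly inside POPC vesicles than in water, with an apparent transfer rate roughly halved, and dye outside disguises the difference. That isn't established for soybean lipids at your size and loading, so check for it before blaming the channel. Load liposomes identically with and without aquaporin, then clear external dye on Sephadex G-25 once reconstitution is finished. Record 470 nm decays under 400 nm excitation and fit their early portions, including the instrument response. Whatever rate the channel-free liposomes give, make that your no-channel value.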